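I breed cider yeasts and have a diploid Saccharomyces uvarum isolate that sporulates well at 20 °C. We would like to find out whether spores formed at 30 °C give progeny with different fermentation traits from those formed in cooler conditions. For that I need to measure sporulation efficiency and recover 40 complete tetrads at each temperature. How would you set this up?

For this cold-tolerant species, 30 °C is already near the top of the sporulation range. Shaken acetate may give almost nothing there, even when most cells would sporulate on agar, so try plates before settling for less heat.

Raise at least three colonies overnight at 25 °C, each in 5 mL YPD. Following a gentle two-minute spin, suspend each in 450 µL sterile water. Plate 150 µL on medium made of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Hold plates at 20 °C and 30 °C for ten days.

Collect a quarter of each lawn in 1 mL water. Within three days, score at least 200 cells twice, dividing asci by the sum of asci and unsporulated cells. Note complete tetrads separately, since warmth can favor asci with fewer spores. Your 40 dissections will also show viability.

Little is known about variation among isolates, so pilot a liquid culture alongside and use whichever method gives more tetrads at 30 °C for both temperatures. Do not expect spores at 37 °C.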